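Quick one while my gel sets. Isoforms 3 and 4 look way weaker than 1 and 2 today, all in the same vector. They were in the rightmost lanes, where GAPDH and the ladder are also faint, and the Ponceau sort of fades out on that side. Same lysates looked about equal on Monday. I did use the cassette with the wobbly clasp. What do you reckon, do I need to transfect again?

No, this looks like uneven transfer from the wobbly cassette. Poor transfection wouldn't fade the ladder, and the same lysates were equal on Monday.

- Rerun them in a cassette that closes firmly, with pads thick enough for a snug sandwich. Roll out bubbles and cover it fully with buffer.
- Put isoforms 3 and 4 on the left, with ladder at both ends, so you can see whether any weakness follows position or sample.
- Check the Ponceau before blocking. If one side still fades, Coomassie the gel. Extra protein left on that side confirms poor transfer, so check the electrodes or borrow another tank.

Only if 3 and 4 stay weak on an even membrane would I suspect degradation and thaw fresh aliquots. Don't quantify today's blot, even normalized to GAPDH.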